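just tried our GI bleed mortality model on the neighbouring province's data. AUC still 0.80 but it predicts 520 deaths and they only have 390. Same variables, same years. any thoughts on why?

My first suspect is heavier comorbidity coding next door, which makes the same patients look sicker. That can inflate predictions while preserving the ranking, which is all AUC measures. Compare diagnoses per record and predictor prevalences, and check whether they include post-admission complications that you exclude. If so, harmonize the definitions and rescore.

Next, they may capture fewer deaths, for instance in-hospital only against your 30-day outcome, or with deaths after transfer lost. Rebuild the outcome identically in both. Their cohort may also include milder bleeds, or count transfers twice, so compare admissions per head and short stays. A truly lower mortality is possible, but I'd conclude that last. Chance won't explain an observed to expected ratio of 0.75 (roughly 0.68 to 0.83).

The quickest discriminator is to fit an age and sex model at home and apply it to their data. If it predicts about 390, the trouble lies in your other predictors. If it still predicts about 520, look at death capture, cohort entry or a real difference.

Then plot calibration by risk decile. With a slope near 1, just re-estimate the intercept using your linear predictor as an offset, expecting a shift of about -0.3 or slightly more. Otherwise update the slope too. If your aim is comparing provinces, don't recalibrate, since that erases the difference you're studying.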